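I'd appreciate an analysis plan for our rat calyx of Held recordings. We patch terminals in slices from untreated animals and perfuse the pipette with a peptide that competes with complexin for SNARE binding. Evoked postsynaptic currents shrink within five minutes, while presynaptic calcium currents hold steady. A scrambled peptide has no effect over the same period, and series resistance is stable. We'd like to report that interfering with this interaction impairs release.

Go ahead with the standard comparison. Normalize each synapse's response to its own baseline, then compare active and scrambled peptides at matched times, accounting for recordings from the same animal.

With a knockdown lasting days, I would first ask for measurements of related release proteins, since their expression can sink along with the target's. Your terminals were untreated until five minutes before the effect, which is too brief for that process. No partner expression panel is needed, and you can report an acute impairment of release.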